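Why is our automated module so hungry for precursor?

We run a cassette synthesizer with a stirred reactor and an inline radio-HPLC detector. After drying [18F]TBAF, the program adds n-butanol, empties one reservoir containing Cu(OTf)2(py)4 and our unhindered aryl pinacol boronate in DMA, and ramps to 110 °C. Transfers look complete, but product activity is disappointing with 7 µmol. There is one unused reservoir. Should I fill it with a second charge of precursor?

Use that spare position to separate the copper from the boronate. Your shared reservoir prevents copper from meeting fluoride first, which matters in a module just as it does in a hand-loaded vial. Changing the sequence can roughly double conversion at low loading, whereas a second charge would spend precursor to cover the loss.

Load one reservoir with about 4.9 mg copper complex in 100 µL DMA and the other with 7 µmol boronate in 300 µL DMA. Check that your lines deliver these small volumes. Program the module to dissolve the dried fluoride in 200 µL n-butanol, add copper, and **stir for 5 minutes at room temperature before opening the boronate valve**. Make sure the reactor has cooled after drying. Then heat at 110 °C for 10–15 minutes.

Early formation of a copper–fluoride complex is the suspected reason, but it is unproven, and the evidence for the gain is narrow. Run each program a few times on your compound. Adjust the precursor charge afterward, with the hold in place.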